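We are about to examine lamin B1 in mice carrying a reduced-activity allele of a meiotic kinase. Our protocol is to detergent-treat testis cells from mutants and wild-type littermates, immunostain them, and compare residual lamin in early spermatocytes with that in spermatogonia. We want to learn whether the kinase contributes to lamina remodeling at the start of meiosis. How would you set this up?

Split each preparation and fix half without extraction. In GFP-lamin worm gonads, some partial phosphorylation mutants extract normally although their rim-to-interior lamin ratio fails to fall properly. Whether that carries over to mice is an open question, so measure both.

On blinded single confocal sections of unextracted nuclei, divide background-corrected rim signal by background-corrected interior signal. Normalize each animal's early spermatocyte mean to its spermatogonial mean. Establish how wild type changes, then compare genotypes with mice as replicates. Use the extracted half to help judge severity, and follow up a difference in either assay.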